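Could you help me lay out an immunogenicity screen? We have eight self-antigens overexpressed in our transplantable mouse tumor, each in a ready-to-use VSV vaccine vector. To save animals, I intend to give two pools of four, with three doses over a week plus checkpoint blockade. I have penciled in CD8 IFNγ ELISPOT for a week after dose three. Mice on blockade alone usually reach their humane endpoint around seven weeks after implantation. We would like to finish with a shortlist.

The most important change is to choose your shortlist about 30 days after dose three. Your current date captures the antiviral peak, whereas self-antigen responses can strengthen between days 10 and 30. At a quarter of the dose, your best antigen could be indistinguishable from control early on.

1. **Work backward from the late harvest.** Dosing on days 5, 8, and 11 after implantation puts it on day 41. Check that vector controls can also survive that long, since they may fare worse than mice on blockade alone.
2. **Allocate cohorts before treatment.** Add one at ten days after dose three to show the trend, without using it to eliminate anything. Report all deaths, as losing weak responders raises late means.
3. **Equalize doses.** Every candidate needs the same dose per vector.
4. **Control both dates.** Use blockade alone, which can itself expand antitumor cells, and irrelevant-antigen vector at matching total dose with blockade. Vector lacking tumor antigen can suppress those cells and erase blockade's benefit.
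5. **Set up the plates.** Test purified CD8 cells with medium, your tumor, an unrelated tumor, each candidate's peptides, and a vector peptide. Use the same density on both dates, adding a sparser set at the late harvest.
6. **Score the responses.** Net spots per million equal (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Shortlist candidates above their time-matched vector controls, using the peptide and unrelated-tumor wells to confirm specificity.
7. **Revisit the rest.** Give pooled negatives individually at full dose and read them late too. Follow borderline, rising responses beyond day 30.
8. **Assess tumor control separately.** An immunogenic antigen may only preserve what blockade already achieves.

The late rise has not been established across antigens or models, and its peak is unknown. Compare your two harvests before fixing the schedule for future screens.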